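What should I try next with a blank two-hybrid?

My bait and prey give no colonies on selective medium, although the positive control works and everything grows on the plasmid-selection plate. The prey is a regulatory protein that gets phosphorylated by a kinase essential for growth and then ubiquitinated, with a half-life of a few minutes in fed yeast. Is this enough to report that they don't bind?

Not yet, because the proteasome may remove your prey before it can signal. Blocking the kinase would also block colony formation, and partial inhibition may leave turnover intact. Target the proteasome itself by pouring dropout agar with 75 µM MG-132, 0.003% SDS and 0.5% DMSO. The detergent lets the drug enter a standard reporter strain. Spot dilutions beside your controls, include plates lacking only MG-132, and compare after three days at 30°C. Evidence for this recipe is limited, so blot for prey accumulation before believing a negative, and verify positives another way.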